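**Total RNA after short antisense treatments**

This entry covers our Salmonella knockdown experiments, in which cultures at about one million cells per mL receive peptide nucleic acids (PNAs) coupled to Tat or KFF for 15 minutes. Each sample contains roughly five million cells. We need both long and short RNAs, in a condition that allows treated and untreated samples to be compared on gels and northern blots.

1. **Validate extraction with every intact conjugate.** Include targeting, scrambled, free peptide and untreated cultures. Hot formamide can strongly shift 23S and 16S bands after Tat-PNA treatment, even with column cleanup, while free Tat and KFF conjugate samples look normal.
2. **Add RNAprotect Bacteria to stabilize transcripts.** After 10 minutes, spin at 21,000 × g for 20 minutes at 4°C.
3. **Lyse with 0.5 mg/mL lysozyme in TE, pH 8.0.** Allow 5 minutes at room temperature, vortexing three times. This choice matters most, because it avoids the shift.
4. **Add 3.5 volumes of RLT, then 1.5 times the combined volume of absolute ethanol.** Purify on miRNeasy columns. The resulting 60% ethanol retains short RNAs.
5. **Confirm that treated and untreated rRNAs align.** Load equal amounts (60–100 ng) on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. Recheck new doses, densities or strains, since the evidence is narrow.
6. **If bands differ, compare lysis methods on one culture with identical columns.** A shift shared by scrambled conjugate and removed by changing lysis indicates an artifact.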